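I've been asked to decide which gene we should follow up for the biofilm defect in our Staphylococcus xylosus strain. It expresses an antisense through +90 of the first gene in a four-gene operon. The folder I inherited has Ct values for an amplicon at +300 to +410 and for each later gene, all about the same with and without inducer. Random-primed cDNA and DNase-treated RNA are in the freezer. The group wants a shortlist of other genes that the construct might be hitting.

A shortlist presumes that the intended target escaped silencing. Do I know that? Every amplicon sits beyond the paired region, and downstream RNA can outlast cleavage there. These flat values could conceal a strong knockdown.

I need to measure the site first. Two primers inside it would pick up antisense and plasmid, so I'll straddle +90, with the forward near +15 and the reverse near +170. I'll take target-minus-reference Ct, subtract uninduced from induced, and report 2^(−ΔΔCt) for each amplicon.

Before believing a drop, I want no meaningful product from pure plasmid and no inducer effect with empty vector. I'll also reverse-transcribe a half-and-half mix of the two RNAs, which should land at their linear average.

Local loss is thinly documented and not everyone sees it, so I'll run the old pair on the same plate. If only the new one falls, gene one remains my lead candidate, and I'll propose complementation. If neither falls, I'll check antisense expression and target protein, since translation could be blocked. The shortlist waits until then.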